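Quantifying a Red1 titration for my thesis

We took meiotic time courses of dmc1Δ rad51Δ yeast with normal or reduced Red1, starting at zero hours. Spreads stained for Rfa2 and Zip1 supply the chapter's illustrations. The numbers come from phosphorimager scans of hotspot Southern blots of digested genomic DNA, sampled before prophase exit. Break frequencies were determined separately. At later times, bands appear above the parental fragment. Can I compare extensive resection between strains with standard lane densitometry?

The usual first move is to box the bands and normalize to the lane, and you should do exactly that.

The worry with a Red1 series arises when resection is inferred from total Rfa2 fluorescence. Spreads can carry bulky RPA deposits away from DAPI-rich chromatin, more often at low Red1. They turn up in resection-defective rad50S cells as well, so including them inflates the estimate. Your numbers come from a probe hybridized to extracted DNA, where those deposits contribute no signal. You have no image correction to make.

Use unsaturated scans and subtract local background. For each lane, divide the signal in the bands above the parental fragment by the total signal, then subtract that strain's zero-hour fraction. Those bands form when resection runs through restriction sites and prevents cutting. Plot the values against time for each independent culture, and show the downward smear of the break fragment too.

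Present your break frequencies alongside, so readers can distinguish more breaks from longer tracts. The micrographs can remain as illustrations.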